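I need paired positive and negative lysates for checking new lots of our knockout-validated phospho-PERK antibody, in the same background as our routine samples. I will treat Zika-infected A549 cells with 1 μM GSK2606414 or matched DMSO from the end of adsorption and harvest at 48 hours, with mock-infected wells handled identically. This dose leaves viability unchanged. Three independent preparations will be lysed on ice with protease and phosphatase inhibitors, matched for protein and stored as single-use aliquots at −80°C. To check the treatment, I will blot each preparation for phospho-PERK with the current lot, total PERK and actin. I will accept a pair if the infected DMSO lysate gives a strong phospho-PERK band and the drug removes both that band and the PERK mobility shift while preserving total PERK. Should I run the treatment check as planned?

Blocking PERK for the whole 48 hours could change how well Zika replicates, so the treated cells may differ from the DMSO cells in viral load and ER stress as well as in kinase activity. GSK2606414 also has other targets, including RIPK1. Would either matter here? They would if I were trying to establish PERK's role in infection, but these lysates need only contain and lack phospho-PERK in a comparable background. The negative is useful whether the band disappears entirely through direct inhibition or partly through reduced stress, and the antibody's specificity already rests on the knockout.

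I would be misled if the band vanished because the cells had died or PERK itself had been lost. Unchanged viability, matched protein, actin and preserved total PERK cover those possibilities. Keeping total PERK is especially valuable, because a new lot that also recognises the unphosphorylated protein will reveal itself in the negative lane. Loss of the mobility shift gives further evidence of reduced phosphorylation that does not depend on the phospho-specific antibody.

The positive is less predictable, since infection may activate PERK more modestly than a chemical stressor would. However, a strong band is already required for acceptance, so a weak preparation will be rejected before anyone relies on it, and the mock wells will show how much signal infection adds. Switching to thapsigargin would sacrifice the routine background and might let an insensitive lot pass on an unusually bright band. Cold lysis with phosphatase inhibitors and single-use frozen aliquots should preserve the signal, while three preparations will show whether the contrast is repeatable.

I cannot be sure that every preparation will pass, but I am confident that a pair meeting these criteria will be fit for checking new lots. I would run the treatment check as planned and bank the pairs that pass.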